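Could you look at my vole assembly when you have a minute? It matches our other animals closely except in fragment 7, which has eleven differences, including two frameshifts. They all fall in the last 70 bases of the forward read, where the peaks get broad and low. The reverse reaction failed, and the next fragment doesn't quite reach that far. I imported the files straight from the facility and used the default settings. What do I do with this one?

Those eleven differences are almost certainly basecalling errors. Broad, low peaks mean the read has run out of resolution, so bases get miscounted and create false frameshifts. Your import probably left that tail untrimmed, with no second read to contradict it. A nuclear copy would be expected to differ in the clean part too.

Trim the read back to where the peaks are sharp and separate, using about Q20 or an error probability limit of 0.01, and reassemble. That will leave a gap of roughly 70 bases or a little more. Make sure the software marks it with Ns and doesn't fill it from the reference, and don't edit it to match the other voles.

Then repeat the reverse reaction, which should cover that stretch early in the read. Check the product on a gel first, and reamplify if it is weak. If it is a strong single band, clean it up and resend it with fresh primer. Facilities often rerun failures free, so ask.

The first 30 to 50 bases of a read are poor as well, so if the gap sits against the reverse primer, or the reaction fails again, amplify across the junction with new primers about 150 to 200 bases either side.

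Once it is covered, check that the gene translates under the vertebrate mitochondrial code, and apply the same trimming to your other animals.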